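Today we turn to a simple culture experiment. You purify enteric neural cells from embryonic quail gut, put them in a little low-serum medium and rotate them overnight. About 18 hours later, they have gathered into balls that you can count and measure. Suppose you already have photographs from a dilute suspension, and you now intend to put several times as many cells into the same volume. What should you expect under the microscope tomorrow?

Expect smaller aggregates, and far more of them. Frequent collisions might suggest bigger ones, and self-limiting growth might suggest a fixed size. But diameter holds roughly steady only from about 0.17 to 0.5 million cells/ml, and then it falls. These cells hardly divide, so if the same fraction joins in and packs equally tightly, number scales as cell input divided by mean cubed diameter. It therefore rises faster than input. The evidence is limited, so pilot your lowest and highest densities. Let the densest culture set your magnification and the sparsest set how many fields you photograph.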